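Can a signal change while the thing it measures stays still? DNA packaging is often scored by the loss of ethidium fluorescence as a polymer displaces the dye. Certain polymers also quench ethidium on their own, making the DNA seem better shielded than it is.

Likewise, cell number is often scored by conversion of the dye resazurin. Anti-androgens can raise that signal in hormone-deprived prostate cancer monolayers that aren't growing, probably by increasing conversion per cell. In each case, the treatment changes the relationship between quantity and signal.

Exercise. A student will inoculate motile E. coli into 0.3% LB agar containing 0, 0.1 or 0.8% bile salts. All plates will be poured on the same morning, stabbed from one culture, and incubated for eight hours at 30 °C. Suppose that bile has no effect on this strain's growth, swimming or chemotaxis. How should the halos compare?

Solution. Halo width stands for swimming as fluorescence stands for packaging or cell number, and the gel sets the relationship. Predicting equal halos assumes that bile leaves the gel alone. In fact, bile salts can soften 0.3% agar at either dose. The bile halos may well be wider, probably through lower resistance, and the student could wrongly infer greater motility. The evidence is too thin to say how much wider.

She should grow cells to mid-log phase with and without bile, wash gently, inoculate identical bile-free plates at once, and measure early. Under our supposition, those halos should match. However, they could also match if a real response faded after washing. To distinguish the two, she should film cells kept in each broth and compare speed and motile fraction.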